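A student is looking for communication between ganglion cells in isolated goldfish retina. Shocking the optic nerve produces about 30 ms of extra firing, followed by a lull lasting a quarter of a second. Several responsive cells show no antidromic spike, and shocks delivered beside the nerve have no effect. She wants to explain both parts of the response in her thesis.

**What would a quick verdict of "coupling" get wrong?** It would assume a network origin, although neither observation excludes excitability changes caused by nerve stimulation.

**What should she do?** She should rerecord those cells with gap junctions blocked by 100 µM meclofenamic acid, comparing each phase separately with baseline.

**What if only the lull disappears?** The drug acted, and the lull probably reflects circuit feedback. The extra firing may partly reflect intrinsic excitability, although incomplete blockade, excitatory synapses and efferents remain possible. Support comes only from sparse salamander data, so her own test matters.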